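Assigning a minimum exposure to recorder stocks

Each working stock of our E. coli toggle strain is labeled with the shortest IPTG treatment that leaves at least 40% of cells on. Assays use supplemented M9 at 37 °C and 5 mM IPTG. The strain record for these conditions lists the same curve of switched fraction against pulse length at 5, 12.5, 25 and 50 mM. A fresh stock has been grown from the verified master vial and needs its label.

The usual approach is to hold the dose constant and vary exposure time, and its weakness is that it can greatly overstate the minimum when more inducer would switch cells faster. That risk arises with a dose validated only by continuous induction. Here the strain record shows unchanged pulse responses from 5 mM to ten times that amount, under our assay conditions. Speed is already on its plateau, so run the ordinary time course at 5 mM.

1. Grow replicate cultures to early exponential phase in supplemented M9 at 37 °C. These conditions keep the assay comparable with the strain record.
2. Set aside an untreated portion, and prepare the control strain that lacks the feedback repressor. The first defines background, and the second tests whether apparent memory is real.
3. Add 5 mM IPTG to both strains. Sample at 15, 30 and 60 minutes and at a longer time known to work, so that a faulty culture can be told apart from an insufficient exposure.
4. Wash each sample twice and grow it without IPTG for several doublings. This clears inducer and dilutes reporter made during treatment. The control strain must end up off before you accept the run.
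5. Score single cells against a threshold set on the untreated portion. Briefly treated cells can be fairly dim, and a threshold based on continuous induction would undercount them.
6. Identify the first time that reaches 40%, then repeat with closer spacing just below it. The sampling interval limits the precision of the label.
7. Carry a switched sample through the normal subculturing schedule and read it again, because the state has to last until users measure it.
8. Label the stock with the duration, 5 mM IPTG, the measured fraction and the time since washout, so that others can reproduce the result.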